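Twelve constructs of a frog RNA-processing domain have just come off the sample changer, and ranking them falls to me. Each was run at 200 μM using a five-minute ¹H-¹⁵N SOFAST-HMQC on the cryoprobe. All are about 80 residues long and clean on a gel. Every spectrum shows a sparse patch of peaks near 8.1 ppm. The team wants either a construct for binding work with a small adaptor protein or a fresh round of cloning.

The fast pulse sequence still depends on tumbling, just as an HSQC does. If these constructs fold and then aggregate, I am seeing only loose tails and any unfolded minority. Recloning now could throw away good protein.

My priority is a second pass at roughly 20 μM, first plain and then with increasing CHAPS up to around 10 mM, at matched pH and temperature. Tenfold dilution costs a hundredfold more scans, so five minutes becomes about eight hours. I'll start with two constructs.

I'll score faint dispersed peaks and compare totals against length minus prolines minus one, preferring the least detergent that gets close. Recovered dispersion earns a construct its place. A full, sharp, persistently narrow pattern sends me to boundaries, cofactors and any disulfides. Nobody has established how often this rescue works, so I'll run a sizing column too.

Detergent could suppress the interaction, so I'll omit it when observing labeled adaptor with slightly more unlabeled domain. Weakened or shifted peaks need backing from a nonbinding control and from affinities of longer constructs with and without this domain.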